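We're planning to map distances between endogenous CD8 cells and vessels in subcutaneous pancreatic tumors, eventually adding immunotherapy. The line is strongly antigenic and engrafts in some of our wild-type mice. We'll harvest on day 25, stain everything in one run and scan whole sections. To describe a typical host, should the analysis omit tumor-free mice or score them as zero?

**Best answer:** Staining batches are the usual worry, but your single run takes care of that. More troubling is that the process you're measuring decides which specimens exist. Whenever that happens, the missing observations aren't random, and arithmetic can't restore them.

Early CD8 activity can eliminate your grafts. Omitting those mice may favor weak responders, while zeros would invent distances in tissue that never formed.

Prevent the gaps instead. One intraperitoneal 200 µg dose of depleting anti-CD8 alongside inoculation can let the whole cohort grow tumors. Some three weeks on, CD8 cells have repopulated and infiltrate richly, showing exhaustion markers, probably in response to a continuing antigen supply. Track their return in blood, and report your maps as coming from transiently depleted hosts.

When therapy is added, give it to undepleted controls as well and stain both groups for CD103, since disrupting the earliest response can forfeit later cures by radiation plus anti-CTLA4.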